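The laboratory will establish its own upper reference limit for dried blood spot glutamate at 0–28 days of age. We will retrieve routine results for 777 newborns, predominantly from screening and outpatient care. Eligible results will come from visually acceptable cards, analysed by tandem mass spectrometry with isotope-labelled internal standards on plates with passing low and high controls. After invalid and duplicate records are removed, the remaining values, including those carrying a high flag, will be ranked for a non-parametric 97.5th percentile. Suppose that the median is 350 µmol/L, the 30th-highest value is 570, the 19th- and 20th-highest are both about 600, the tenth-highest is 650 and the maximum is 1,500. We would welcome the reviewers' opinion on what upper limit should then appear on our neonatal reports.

Let's locate the percentile first. We take 0.975 × 778, which gives rank 758.55 from the bottom. That falls between the 20th- and 19th-highest results, both about 600 µmol/L.

Could a few sick babies or extreme readings have pushed it up? The 1,500 counts as just one rank, and would have the same influence if it were 601. Even if we removed the ten highest results, the limit would move only to around the original 29th-highest, near 570. We would need dozens of abnormal results to change it substantially, which is unlikely in a mainly screening and outpatient population. Keeping flagged values also avoids cutting off the healthy tail.

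Next we ask whether future samples will differ from these. Internal standards don't fully correct for extraction from paper or for glutamine converting to glutamate. However, these are routine neonatal cards measured by our own method, so those effects should be shared as long as handling stays the same.

We should report 600 µmol/L as the upper reference limit for 0–28 days. Sampling uncertainty is about nine ranks either way, so we can record a rough 95% confidence interval of 570–650 µmol/L in the validation file.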